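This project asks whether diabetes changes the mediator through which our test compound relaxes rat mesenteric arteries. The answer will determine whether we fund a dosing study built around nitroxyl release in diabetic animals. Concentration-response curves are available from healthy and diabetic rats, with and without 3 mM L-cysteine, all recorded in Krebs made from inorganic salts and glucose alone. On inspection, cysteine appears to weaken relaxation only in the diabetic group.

The natural first analysis is to test for an interaction between diabetes and cysteine and call it a switch to nitroxyl (HNO). We will not base funding on that test, because a known HNO donor can give the same pattern. Without a chelator, cysteine can fail in healthy mesenteric arteries while working in diabetic ones. The existing healthy result will be reported as inconclusive, with its buffer composition.

Both groups will be repeated with 26 µM EDTA throughout. Each will receive the compound and Angeli's salt in parallel, with and without a five-minute pretreatment with 3 mM cysteine.

We will estimate ΔpEC50 (control minus cysteine), the fold shift (10^ΔpEC50) and the change in maximal relaxation, with confidence intervals. Inhibition means either reduced potency or a reduced maximum.

Groups will be compared only once Angeli's salt is inhibited in each. If the compound is then inhibited in both, HNO involvement is supported in both, though unproven, and the diabetes-specific rationale lapses. If the group difference persists, it merits follow-up.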